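New histones in yeast carry an acetyl tag, yet the tag barely rises at a repaired DNA break where they are being deposited. Enzymes probably strip it off almost as it arrives, since inhibiting them reveals a brief peak.

Yeast prions pose a similar puzzle. With protein synthesis stopped, a mutant can free protein from aggregates without raising the soluble pool, because the aggregates keep recapturing it. In both cases, what you measure depends on removal as much as on supply.

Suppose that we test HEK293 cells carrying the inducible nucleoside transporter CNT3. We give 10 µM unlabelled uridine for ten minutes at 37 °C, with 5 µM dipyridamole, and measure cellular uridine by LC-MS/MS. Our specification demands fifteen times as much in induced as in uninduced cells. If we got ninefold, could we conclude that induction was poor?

We would again be reading supply from a standing amount, and such amounts swell when removal slows. Here the amount is intact uridine, including the cells' own, and its exits include the equilibrative transporters ENT1 and ENT2. Dipyridamole blocks both and may trap uridine in the controls, though that explanation is untested. So slowing removal, which helps with histones, could make us discard good cells.

Ninefold would not establish poor induction. Dipyridamole roughly doubles the induced uridine signal but nearly quadruples the control, halving the ratio. Repeat with 50 nM nitrobenzylthioinosine (NBMPR), which blocks ENT1 and keeps controls low, alongside dipyridamole and no inhibitor, each with substrate-free blanks. Good cells should give around twentyfold with NBMPR. Gemcitabine suffers no such penalty from dipyridamole, so choose the inhibitor from measured ratios for each substrate.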